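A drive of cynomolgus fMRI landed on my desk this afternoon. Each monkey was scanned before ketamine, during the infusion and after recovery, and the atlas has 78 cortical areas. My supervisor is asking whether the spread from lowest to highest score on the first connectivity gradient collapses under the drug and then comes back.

The standard recipe, normalized angle on each row's top 10%, could leave all three stages looking alike despite a real change. Sweeping alpha is unlikely to rescue that, so I'll use 0.5. Before unblinding, I'll write down cosine at 10% as my main test, plus normalized angle keeping 10%, 50% and 90%. I must rule out disconnected graphs and never mix recipes across stages. Every standardized effect goes in the report, whatever its p-value. The backing for this is slim, so I'll look for collapse and rebound across recipes.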